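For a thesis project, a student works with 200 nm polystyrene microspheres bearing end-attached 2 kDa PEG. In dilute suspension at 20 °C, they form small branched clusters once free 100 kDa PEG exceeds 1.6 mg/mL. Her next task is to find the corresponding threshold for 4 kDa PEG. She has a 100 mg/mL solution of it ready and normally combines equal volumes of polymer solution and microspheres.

**Question 1. Where should she expect the new threshold?**

She should expect roughly 65–80 mg/mL, which is 1.6 multiplied by 40–50. That is the approximate mass penalty for using 2–8 kDa PEG on such grafted beads, and no chain-length conversion follows it. Hard-sphere or overlap scaling would put her below 20 mg/mL, where probably nothing happens. Both neglect the coating, which may let small coils in and mask their attraction.

**Question 2. Will her existing solution do?**

It probably will not, because mixing caps the dose at 50 mg/mL. She should prepare 300 mg/mL and cover 0, 40, 60, 80, 100, 125 and 150 mg/mL final, keeping her usual temperature and bead concentration. The multiplier is only weakly established, so she must locate onset herself, adding intermediate or higher doses as needed.

**Question 3. How will she recognize success?**

The suspension should separate quickly and leave a sediment, probably without the branched shapes she saw before. If the sediment redisperses on dilution below onset, it is behaving as depletion flocs should.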